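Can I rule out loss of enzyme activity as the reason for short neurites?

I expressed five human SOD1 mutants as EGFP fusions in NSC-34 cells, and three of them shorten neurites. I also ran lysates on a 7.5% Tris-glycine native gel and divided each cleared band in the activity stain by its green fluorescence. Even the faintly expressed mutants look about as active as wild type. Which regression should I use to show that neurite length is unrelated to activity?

**Best answer:** Hold off on the regression and remeasure activity with tdTomato fusions. Your cells make mouse SOD1, and under those conditions it lands too close to SOD1-EGFP for reliable densitometry. It doesn't fluoresce, so your scan gives no warning.

What you have probably calculated is (fusion activity + overlapping mouse activity) / fusion fluorescence. That should flatter faint or feeble mutants most, which could erase a real relationship with neurite length. The size of the bias is unmeasured, but spillover matching a mutant's own activity would roughly double its score.

SOD1-tdTomato resolves well enough to quantify. Verify that on your gel with an untransfected lane and an inactive fusion such as G85R. Both should lack clearing at the fusion positions, and if they don't, alter the percentage or run time. Pick a linear loading from a dilution series, divide background-subtracted fusion clearing by red fluorescence for the same species, and normalize to wild type on that gel. Regress on those values.

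Your neurite images are still usable, and EGFP is also fine for denaturing Westerns.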